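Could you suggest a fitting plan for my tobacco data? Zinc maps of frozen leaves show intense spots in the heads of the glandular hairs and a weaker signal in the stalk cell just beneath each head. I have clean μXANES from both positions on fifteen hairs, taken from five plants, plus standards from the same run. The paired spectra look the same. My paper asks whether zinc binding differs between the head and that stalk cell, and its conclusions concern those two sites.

A direct paired comparison will answer this. Similar spectra from bright and weaker positions become misleading when they are extended to a whole leaf, because both positions may be enriched while most of the metal sits in dilute tissue with another ligand. Such a claim calls for a bulk spectrum. Your claim concerns two sites that you measured directly, so you do not need one.

1. Align and normalize all spectra and standards identically, checking repeat scans for beam damage.

2. Subtract each stalk spectrum from its head spectrum, and compare the difference with the noise between repeats.

3. Fit both with one set of standards, and calculate the head-minus-stalk difference for each component.

4. Average those differences within each plant, then give the mean and confidence interval across the five plants.

5. Report the relative zinc loading at both sites, allowing for thickness.

If the intervals are narrow and include zero, conclude that binding in the head and the adjoining stalk cell is indistinguishable at that precision.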